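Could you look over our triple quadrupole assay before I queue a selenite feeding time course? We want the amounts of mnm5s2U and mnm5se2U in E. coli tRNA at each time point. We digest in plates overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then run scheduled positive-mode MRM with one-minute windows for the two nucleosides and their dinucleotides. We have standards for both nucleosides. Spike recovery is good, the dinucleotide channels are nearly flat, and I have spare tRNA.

Add a third form of each target before you start. Extensive digestion with these enzymes can release part of both modifications as an unidentified product 154 Da heavier, which your transitions never record. It apparently arises as the dinucleotide is cleaved, so flat dinucleotide channels do not establish recovery. Your spikes bypass that cleavage altogether.

1. Inject a digest in full scan or selected ion monitoring over the complete gradient, since the forms may elute apart. Look for these calculated protonated ions, starting at about ±0.2 for the products and refining around the observed mass.

| Target | Nucleoside | +154 product | Dinucleotide |
|---|---|---|---|
| mnm5s2U | 304.096 | about 458.1 | 610.121 |
| mnm5se2U | 352.041 | about 506.0 | 658.066 |

2. Accept a candidate only if it gives modified-base fragments, has the right isotope pattern, and is missing from a well containing only enzymes and buffer. Selenium's pattern is especially distinctive.

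3. Build transitions from the fragments you observe, and give each form its own retention window.

4. Calculate total = A(free)/R(free) + A(product)/R(product) + A(dinucleotide)/R(dinucleotide), where A is area and R is response per mole. Your standards supply only R(free). Using it for every transition gives a total that must be labeled semiquantitative.

5. Digest spare tRNA at several enzyme doses and durations. A trustworthy total stays level while the proportions shift. If possible, also digest a known amount of an oligonucleotide carrying the modification, which tests recovery through cleavage.

6. Keep your present calibration if the additional forms are negligible. If they are substantial and you cannot calibrate them, validate a different digestion, give the free nucleoside as a lower bound, or report detection alone.

Do not apply a fixed correction. The product is known only from one laboratory's qualitative negative-mode work, so its abundance in your plates needs checking directly.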